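Something can vanish from a measurement merely by moving to a place that nobody collects. Cells from the adrenal tumour pheochromocytoma, grown in a dome of gel, can crawl out and form organoids beyond its edge. Anyone inspecting only the dome would miss them and underestimate the yield. An absence means little until the rest of the sample has been searched.

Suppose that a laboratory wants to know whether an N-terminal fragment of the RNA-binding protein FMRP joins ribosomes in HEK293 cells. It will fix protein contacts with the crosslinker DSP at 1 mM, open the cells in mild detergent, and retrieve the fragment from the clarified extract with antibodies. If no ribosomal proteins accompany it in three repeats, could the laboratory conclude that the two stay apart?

Clarifying means spinning out large material, so the search covers only things small enough to remain. The extract is the dome, and the pellet is the uninspected floor of the well. Crosslinking probably binds the fragment's assemblies into meshes that sink, leaving an unrepresentative minority for the antibodies. A real association could therefore be declared absent.

For this fragment, ordinary DSP doses of 0.5–1 mM put the majority in the pellet. The range that keeps it dissolved, 1–10 µM, lies about a hundredfold lower, out of reach of a few twofold dilutions. The laboratory should begin near 10 µM for 30 minutes at room temperature, survey 0.5–100 µM, and measure the fragment and a known partner in both fractions. It should then ask about ribosomes at the highest dose that leaves both as soluble as they are without DSP.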